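A hasty reader would assume that a gene copied inside a membrane bubble must encode a working enzyme, if copying requires that enzyme's product. Yet inactive genes also multiply when active bubbles are nearby, probably because the product leaks between them.

A PET scan can be misread too. Injected cells carry a radioactive metal, which escapes when they die and lodges in bone, suggesting that cells have settled there. In each case, the evidence has come apart from the thing it stands for.

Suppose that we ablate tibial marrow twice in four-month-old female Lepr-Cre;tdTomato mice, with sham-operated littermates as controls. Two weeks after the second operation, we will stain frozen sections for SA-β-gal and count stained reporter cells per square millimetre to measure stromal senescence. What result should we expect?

This plan also relies on a sign that can persist without its original owner, and so inflate that owner's count.

| Case | Sign | Read as | Also found in |
|---|---|---|---|
| Bubbles | Copied DNA | Active enzyme | Inactive neighbours |
| PET | Metal | Injected cells | Bone without them |
| Marrow | tdTomato | Stroma | Adipocytes descended from stroma |

Expect the count to rise, and to exaggerate any stromal change. Nothing leaks here, so there is no equivalent of tightening a membrane or mopping up metal.

**What to learn:** Repeated injury drives stroma towards fat, and the lineage's SA-β-gal and p16 then lie mainly in adipocytes. Sorting loses most of these, so qPCR on sorted cells cannot identify the stained population. Co-stain for perilipin and LepR, and obtain cell numbers and positive fractions for each type. More adipocytes at an unchanged fraction means altered composition. A stromal claim requires a higher fraction among perilipin-negative, LepR-positive cells.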